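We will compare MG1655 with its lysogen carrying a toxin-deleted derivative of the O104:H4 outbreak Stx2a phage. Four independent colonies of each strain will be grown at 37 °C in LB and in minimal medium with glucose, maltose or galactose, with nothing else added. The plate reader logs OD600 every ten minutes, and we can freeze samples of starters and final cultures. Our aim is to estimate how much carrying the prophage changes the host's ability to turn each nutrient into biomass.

Final OD alone cannot measure this cost, because cells may grow and then lyse. With the outbreak phage, K-12 can match its parent's exponential growth in LB, then fall early in stationary phase to roughly 10-30% of the parent's final OD, apparently through spontaneous induction. Our toxin-deleted derivative probably does likewise, but this is untested. Stx2a phages also vary, and uninduced 933W lysogens can release no detectable phage. We will therefore begin with a pilot curve and an uninduced plaque assay.

For every 24-hour curve, we will report doubling time, peak OD, final OD and fractional loss, 1 − final/peak. Where LB carryover produces two growth phases, we will fit the second.

In each medium, we will compare exponential starters with final whole cultures by qPCR. With ΔCt = Ct(phage) − Ct(chromosomal reference) and ΔΔCt = ΔCt(final) − ΔCt(starter), the copy increase is 2^(−ΔΔCt).

Falling OD with a large increase will be reported as probable induction. We will infer a separate metabolic cost only where minimal-medium defects do not track copy increases. Colony PCR will check that survivors retain the prophage.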